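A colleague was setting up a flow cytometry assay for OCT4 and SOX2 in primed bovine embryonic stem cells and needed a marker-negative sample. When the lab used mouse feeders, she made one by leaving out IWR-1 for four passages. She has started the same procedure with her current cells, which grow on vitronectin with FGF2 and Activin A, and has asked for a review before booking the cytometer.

Using withdrawal as a negative control assumes that the IWR-1 requirement survives removal of the feeders. The inhibitor probably counters their WNT, so her vitronectin cells may stay positive for at least four passages, making a sound assay look faulty.

Because labs disagree on this outcome, she should check two lines with 2.5 µM IWR-1, 3 µM of the WNT activator CHIR99021, both or neither for four to five passages, alongside withdrawal on feeders. Only CHIR99021 alone and feeder withdrawal should remove the markers. Once confirmed by microscopy, the CHIR99021 sample can be her negative control.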